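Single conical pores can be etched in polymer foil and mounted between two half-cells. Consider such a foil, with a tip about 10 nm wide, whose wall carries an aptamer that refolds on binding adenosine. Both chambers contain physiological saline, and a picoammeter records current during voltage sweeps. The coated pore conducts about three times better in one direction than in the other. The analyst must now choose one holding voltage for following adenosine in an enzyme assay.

Start with the polarity that passes less current. Although the larger current looks easier to measure, it may carry little information about binding.

Refolding changes the thickness of the DNA layer. A thinner layer has denser fixed charge, which strengthens rectification, and it probably also hinders ion movement. Both changes reduce the low current, whereas they oppose each other in the high current. Swelling reverses both. Thus contraction lowers the low current and expansion raises it, by something like 10%, while the high current may barely move.

**Procedure**

1. Assign the branches from a complete sweep, because the voltage sign depends on how the foil is mounted and wired. Calculate r = log10(|I_low|/|I_high|) at equal and opposite voltages. A threefold asymmetry gives about −0.5.
2. Determine whether the tethered aptamer swells or contracts, using molecular dynamics or a quartz crystal microbalance. A frequency increase suggests contraction with loss of water. The target's charge is no guide.
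3. Match the tip radius to the layer thickness, about 5 nm. The layer moves only about 1 nm, so overetching to a 20 nm diameter can erase the signal.
4. Calibrate S = |I|/|I_blank| − 1 at about 0.5 V on the low branch. Locate the useful range with standards, since the response need not follow a binding isotherm and can saturate far below the solution dissociation constant.
5. In any simulation, represent the DNA as a charged, ion-permeable layer. For a thickness change from h0 to h, set charge density to ρ0·h0/h and diffusivity to D0·h/h0. Charge alone underestimates the response.

**Verification**

Retain sweeps for every standard. Contraction should make r more negative and expansion less negative, and a scrambled-sequence pore should be unresponsive. Support for this account comes from few aptamers in one pipette design, and the model, with its assumed diffusivity rule, is qualitative. Cancellation may be incomplete in a polymer pore, so plot both branches before fixing the voltage.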